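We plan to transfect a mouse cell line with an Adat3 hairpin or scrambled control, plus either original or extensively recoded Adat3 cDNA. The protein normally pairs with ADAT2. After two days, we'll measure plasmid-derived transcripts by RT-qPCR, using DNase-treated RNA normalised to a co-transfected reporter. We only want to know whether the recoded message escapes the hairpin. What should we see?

Uneven transfection is the obvious concern, but your reporter corrects for it. You are also expressing a subunit without its mate, which can leave protein unassembled and inactive. That probably explains why ADAT3 needs added ADAT2 to restore cortical migration, and why its failure alone doesn't demonstrate off-target effects.

Your protein may well aggregate too. But that misleads only when the readout depends on working protein, and hairpin recognition is decided by RNA base-pairing.

Run the transfections as planned, without ADAT2, and compare each construct with its own scrambled control. The original transcript should fall, confirming that the hairpin works. If recoding has succeeded, the altered transcript should stay near its control level.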